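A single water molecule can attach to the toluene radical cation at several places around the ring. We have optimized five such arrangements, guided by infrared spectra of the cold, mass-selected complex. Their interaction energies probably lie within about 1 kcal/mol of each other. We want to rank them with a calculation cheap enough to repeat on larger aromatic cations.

Binding combines a mean-field interaction with correlation. HFLD keeps only the London dispersion part of that correlation:

ΔE_int = E_ref(complex) − ΣE_ref(fragments) + E_disp.

Computing E_disp requires a restricted determinant, such as one built from quasi-restricted orbitals (QROs). Nothing forces E_ref to share it. Since dispersion barely changes with the reference, E_ref decides the difference. Use counterpoise-corrected unrestricted Hartree–Fock (UHF) energies, which tend to be more accurate for hydrated aromatic cations, despite UHF's poor showing in MP2. Consider restricted energies only if ⟨S²⟩ for the complex or cation exceeds 0.75 by roughly 0.2 or more.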